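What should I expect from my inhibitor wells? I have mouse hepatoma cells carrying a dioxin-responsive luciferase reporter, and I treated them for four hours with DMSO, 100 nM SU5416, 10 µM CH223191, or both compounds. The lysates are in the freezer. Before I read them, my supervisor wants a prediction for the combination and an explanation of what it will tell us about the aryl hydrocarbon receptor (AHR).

**Best answer:** Predict a reading close to SU5416 alone and far above DMSO. Keeping 80 to 100% of the induction is a reasonable guess. CH223191 blocks some agonists much better than others, and SU5416 largely escapes it in short hepatoma assays, despite your hundredfold excess. The response still requires AHR, which you can test by comparing receptor-deficient and wild-type cells. Evidence for this escape is thin and other labs' results are mixed, so check by titrating the antagonist against each agonist separately, using 1 nM of the dioxin TCDD to show that blockade works.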